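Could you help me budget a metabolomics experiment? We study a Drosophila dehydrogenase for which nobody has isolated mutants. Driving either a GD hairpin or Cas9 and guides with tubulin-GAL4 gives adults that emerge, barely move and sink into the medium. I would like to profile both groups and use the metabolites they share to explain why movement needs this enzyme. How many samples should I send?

Sinking into the medium is something flies do after many unrelated insults. Your reagents could each cause it artificially, and their shared metabolites might simply reflect sickness. Before sending samples, make two independent, sequenced germline nulls and score trans-heterozygotes at the same temperature, inverting vials before eclosion. If they are immobile, profile them alongside rescued controls. If they walk normally, run each reagent in null and wild-type backgrounds. Protection in nulls supports genetic compensation, whereas persistent immobility indicates an artifact. Until then, the enzyme's role in movement is unconfirmed.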